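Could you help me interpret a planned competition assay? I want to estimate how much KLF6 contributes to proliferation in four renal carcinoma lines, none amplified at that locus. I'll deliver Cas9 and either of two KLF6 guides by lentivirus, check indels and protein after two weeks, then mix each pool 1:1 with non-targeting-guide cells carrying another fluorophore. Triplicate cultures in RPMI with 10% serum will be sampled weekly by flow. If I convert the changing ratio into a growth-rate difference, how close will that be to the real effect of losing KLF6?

Besides KLF6 status, the competing pools differ in having been cut, in their fluorophore and in their uniformity.

Cutting does not cancel, because a non-targeting guide makes no break. However, an unamplified locus receives only a few breaks, and cutting largely stops once indels destroy the target. The resulting arrest mostly occurs within days, well before mixing at two weeks. Mimicking a real effect would require a cost persisting through the competition with both guides. Lasting chromosome damage in a minority of cells is unlikely to supply much.

Fluorophore costs need not cancel either, but are usually small and would matter only for a marginal phenotype.

Cells with unedited or functional in-frame alleles dilute the effect. With 80% true knockouts, the initial slope captures roughly 80% of the defect, then flattens as the escapers take over. The indel and protein checks will indicate the size of this shortfall.

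The estimate should therefore be close to the real effect in this medium, probably a modest underestimate of roughly 10–30% in well-edited pools. Fit the natural log of the ratio against time over its early linear portion, and divide by each line's control growth rate to compare lines. Agreement between guides supports attributing the defect to KLF6.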